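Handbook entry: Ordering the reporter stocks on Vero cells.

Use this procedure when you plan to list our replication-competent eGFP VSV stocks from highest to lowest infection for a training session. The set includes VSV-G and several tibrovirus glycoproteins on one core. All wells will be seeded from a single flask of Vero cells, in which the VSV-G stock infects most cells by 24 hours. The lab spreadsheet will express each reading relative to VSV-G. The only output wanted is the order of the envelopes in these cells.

Use the spreadsheet as it stands. Dividing by VSV-G causes trouble in screens across cell lines, because some lines, such as SNB-75 and RXF-393, resist VSV-G while admitting the same core through certain tibrovirus glycoproteins. Their tiny denominators inflate the scores, so those screens need undivided percentages. This procedure ranks envelopes within one line that VSV-G infects well. Every reading is divided by the same solidly positive number, which cannot change their order.

1. Seed three wells per stock and three uninfected wells at equal density. Equal seeding keeps the dose per cell comparable across the plate.
2. Add each stock at MOI 3. A common dose prevents differences in the amount added from deciding the ranking.
3. Harvest all wells at 24 hours. Signal changes with time, so the readings must share one time point.
4. Set the eGFP gate on the uninfected wells and apply it to every sample. This keeps the cells' own fluorescence from being counted as infection.
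5. Calculate the percentage of positive cells in each well, and average the three wells for each envelope. The spread among them shows whether two envelopes can really be separated.
6. Calculate relative score = envelope mean ÷ VSV-G mean, using the one VSV-G mean from this plate. If VSV-G were to read 80%, envelopes reading 60%, 40% and 20% would score 0.75, 0.50 and 0.25, in exactly the same order.
7. Leave any score above 1 as it is. VSV-G serves here as a convenient unit, and another envelope can exceed it.
8. Sort the scores from highest to lowest, and treat envelopes whose replicate readings overlap as tied. Small differences between noisy means do not make a useful order.

Head the list with the cell line, dose and reading time, and file it as the Vero ranking.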